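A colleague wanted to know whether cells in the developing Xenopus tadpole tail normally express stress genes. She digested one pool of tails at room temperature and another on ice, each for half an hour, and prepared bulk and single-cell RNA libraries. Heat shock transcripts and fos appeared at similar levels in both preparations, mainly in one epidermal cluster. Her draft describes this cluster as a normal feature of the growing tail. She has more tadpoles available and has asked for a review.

These libraries come from cells that stayed alive throughout digestion, so they contain both the RNA present in the tadpole and the RNA made in the tube. Ice slows transcription, but chilled cells can still induce heat shock genes and a cold-specific set. Any response common to both digests disappears from their comparison. The draft should therefore call these transcripts of unresolved origin. Evidence for the cold response comes from one system, so she should measure it in her tails.

She should repeat each digestion, with replicates, in 10 mM 4-thiouridine for about 30 minutes in the dark. This marks newly made RNA. The high dose compensates for brief exposure and poor penetration and is unsuitable for long incubations.

Two controls make the labeling interpretable. An unlabeled digest gives the background and shows whether the label alters expression, in which case the dose needs titrating. Intact tadpoles, labeled for the same time and immediately homogenized, reveal genes that normally turn over quickly. Injecting the label may itself cause stress.

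Next, she should alkylate extracted RNA with 10 mM iodoacetamide in 50% DMSO and 50 mM sodium phosphate for 15 minutes at 50°C. Single cells instead need fixation in 80% methanol and 10 mM iodoacetamide overnight at room temperature. DTT quenches the reaction before library preparation.

She can then count T-to-C conversions with base quality of at least 20. In bulk data, she should mask positions with over 25% mismatches or fewer than ten reads, since variants mimic labeling. Each gene's rate is its conversions divided by reference T bases sequenced. Rates at least five standard deviations above the mean across genes point to induction if they are low in both controls.

Finally, she should remove single-cell molecules with at least two conversions, rebuild the counts, recluster with identical settings, and try other thresholds. If the cluster dissolves, preparation probably created it. Persistence is weaker evidence, because labeling is incomplete and misses earlier stress, degradation, and selective cell loss.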